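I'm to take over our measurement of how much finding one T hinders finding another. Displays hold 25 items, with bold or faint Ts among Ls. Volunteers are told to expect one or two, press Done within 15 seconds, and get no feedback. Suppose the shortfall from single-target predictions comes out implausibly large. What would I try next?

My score leans on a reference measured inside the same procedure. Anything that moves that reference will pass for an effect. Protein pull-downs can suffer this: binding a partner can keep more bait protein on the beads, so correcting for recovered bait distorts the comparison.

My reference is single-target accuracy. Someone promised a T keeps looking until one appears, but can skip the second with a clear conscience. Lone targets benefit, pairs hardly do, and I'd mistake the widened gap for interference. More trials wouldn't help.

So the promise inflates the estimate, and the wording is what I'll change. I'll pilot "you may find zero, one or two" on fresh volunteers, allow Done without a click, and tabulate both accuracies separately. Misses on lone faint Ts should then take about as long as hits, instead of running out the clock.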